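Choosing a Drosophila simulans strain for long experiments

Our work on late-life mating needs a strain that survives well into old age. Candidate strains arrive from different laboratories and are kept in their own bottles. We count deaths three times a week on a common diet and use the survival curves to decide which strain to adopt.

Most people would pick the highest median, but that may simply identify the strain without a silent infection.

1. Test every strain for Nora virus by RT-qPCR after three weeks of aging, because young flies may carry little.
2. If any is positive, bleach embryos from all (3%, three minutes) to remove surface contamination. Rinse twice in distilled water, a minute each.
3. Rear on fresh food, since untested feces can return the virus.
4. Retest after two generations, then rank survival. Handle strains separately and recheck aged cohorts, because clean stocks get reinfected.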